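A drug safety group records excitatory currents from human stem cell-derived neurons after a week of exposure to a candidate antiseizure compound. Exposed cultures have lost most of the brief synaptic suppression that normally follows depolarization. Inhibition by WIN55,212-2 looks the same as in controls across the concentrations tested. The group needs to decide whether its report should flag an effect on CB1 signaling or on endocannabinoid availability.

Begin with how binding becomes inhibition. At agonist concentration A, occupancy is A/(K + A), where K is the dissociation constant. The resulting stimulus is S = τA/(K + A), where τ combines efficacy, receptor number and coupling. Downstream signaling saturates, giving fractional response S/(1 + S). Therefore:

Maximum = τ/(1 + τ)

EC50 = K/(1 + τ)

For WIN, τ is large, so halving it barely lowers the maximum. For a partial agonist with τ near one, halving it removes a third of the response. Simple receptor loss should still raise WIN's EC50, yet even that can stay unchanged in impaired neurons, so ligand-specific coupling may also matter.

It follows that the group should test a low-efficacy ligand and the natural one. Record THC (0.01–1 µM) and 2-AG (0.1–10 µM) curves at 0.1 Hz in exposed and control cultures. Fit 100 × (1 − drug amplitude/baseline amplitude) logistically and compare EC50s and maxima.

Deficits with both indicate reduced CB1 function, without establishing receptor number. Normal responses throughout point toward availability. Reserve is inferred and experimental support is mixed, so verify this behavior in the human cells.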